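In fission yeast, shortening a protein's repeat array can make two mutations look as though they act in separate pathways. Combining a phosphorylation-blocking mutation in every repeat with a mutation in the partner's phospho-binding domain silences a reporter in about three quarters of colonies when the array is short. At native length, that strong synergy disappears, and the double mutant resembles the single mutants. Build your alleles at native repeat number before assigning pathways.

Shortening is itself a functional mutation, and it causes this difference. Ordinary controls miss it: the short, unsubstituted array looks wild-type in the reporter, and blocking phosphorylation alone silences a few percent of colonies at either length. How length acts is unknown. The synergy may need all three changes, or just the shortening and the partner mutation.

1. Use gene synthesis to substitute every repeat of a native-length array at the endogenous locus.

2. Compare wild type, both single mutants and the double mutant together. If the partner is tagged, also combine its tagged wild-type version with each array allele, because a tag can mimic the partner mutation.

3. Plate about 1,000 cells per genotype in each of three or four replicates, and report uncertainty. For single-mutant frequencies a and b with negligible background, independence predicts a + b − ab, whereas epistasis predicts about max(a, b). At low frequencies, a nonsignificant difference may not exclude additive effects.

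4. Interpret the native-length result alongside binding evidence and a second phenotype. Epistasis supports a shared pathway. Synergy makes separate contributions more plausible, although partial-function alleles in one pathway can also synergize.

If you already have synergy on a short array, combine the partner mutation with the short, unsubstituted array to see whether shortening suffices. Either way, run the double mutant at both lengths with the controls above, and withdraw the separate-pathway claim if synergy vanishes at native length.

A sensitized background is a workable way to expose other effects of shortening. In cells lacking RNA interference, the short, unsubstituted array restores pericentric heterochromatin to nearly normal levels. Deleting the whole array does not, so deletion cannot stand in for shortening.

This length dependence holds for Schizosaccharomyces pombe Spt5-T1A at seven versus eighteen repeats, paired with TAP-tagged Prf1-R227A, in an ade6 trans-silencing reporter. Both double mutants have similar cell-separation defects, but at native length the partner mutation adds nothing evident beyond the tagged wild-type control. Check before relying on shortened arrays with other proteins, lengths or organisms. Ordinary double-mutant analysis remains appropriate when your alleles retain native repeat number.

By default, treat a short-array double mutant as a triple mutant, and assign pathways at native length.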